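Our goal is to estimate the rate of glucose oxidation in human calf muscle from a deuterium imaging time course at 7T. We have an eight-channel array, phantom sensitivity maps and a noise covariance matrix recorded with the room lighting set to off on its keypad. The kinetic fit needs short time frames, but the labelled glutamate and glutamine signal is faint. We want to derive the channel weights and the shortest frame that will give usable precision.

Each channel records muscle signal, thermal noise and any room interference near 46 MHz. Independent noise sources add in variance. Let T be the variance without lighting power, D the contribution from energised lighting electronics, and L the change when the lamps shine.

The lit room gives T + D + L, and the keypad-off room gives T + D. Subtracting leaves only L, so the two can agree however large D is. Isolating the lighting at its circuit breaker removes D and supplies the missing reference, T.

Define R = √[(T + D)/T]. Since averaging N acquisitions reduces noise by √N, keypad-off frames must last R² times as long for equal precision. This leads to the following procedure.

1. Have facilities label the breaker, which may be in the technical room, and approve switching. Verify continued oxygen monitoring, ventilation, intercom and emergency lighting.
2. Load the phantom, close the RF door and acquire noise without transmitting. Repeat all three states at identical gain and bandwidth.
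3. Compare each channel's spectrum and R, and the covariance matrix C. No general size is known for D, so choose breaker-off unless your keypad-off data are equally quiet.
4. In that state, measure C and each voxel's sensitivity vector s. The weights are w = C⁻¹s/(sᴴC⁻¹s), where H denotes the conjugate transpose.
5. Calculate the combined noise, σ = √(wᴴCw). For an expected combined signal a per acquisition and a target signal-to-noise ratio q, round N = (qσ/a)² upwards. Multiply by the time per acquisition to obtain the frame length.
6. When using isolation, warn the participant about darkness, close the door, switch off the breaker and confirm that you can monitor them. Restore it before bringing them out.

Phantom weights assume similar covariance in the participant, so keep the room state identical and check each session's noise against a comparably loaded breaker-off reference.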